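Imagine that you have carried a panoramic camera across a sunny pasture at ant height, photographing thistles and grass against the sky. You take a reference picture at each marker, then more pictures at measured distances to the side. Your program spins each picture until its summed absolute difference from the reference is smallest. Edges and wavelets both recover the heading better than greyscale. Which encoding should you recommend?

You cannot say yet, because bright sky handicaps raw pixels. Its contrast probably makes them follow nearby silhouettes, while edges and wavelets drop uniform sky for free. So zero the sky in both pictures, keep the other intensities, check that skyline contrast falls, and compare again. At one degree per pixel, intensities can go from roughly last to matching edges and beating wavelets. Credit only what beats that baseline. Look for wavelet gains in fine, distant detail, which smoothing destroys. The evidence is largely simulated, so check it in your pasture.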